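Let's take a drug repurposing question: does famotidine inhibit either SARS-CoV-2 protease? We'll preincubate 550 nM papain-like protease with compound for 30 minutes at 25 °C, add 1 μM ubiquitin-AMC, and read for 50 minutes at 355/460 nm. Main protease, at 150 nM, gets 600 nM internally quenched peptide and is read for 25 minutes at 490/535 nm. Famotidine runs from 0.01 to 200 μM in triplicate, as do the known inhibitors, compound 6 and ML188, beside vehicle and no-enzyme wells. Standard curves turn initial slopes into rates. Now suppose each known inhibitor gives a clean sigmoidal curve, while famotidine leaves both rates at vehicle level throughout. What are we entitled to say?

We can say that **famotidine does not detectably inhibit either protease at concentrations up to 200 μM under these conditions**. Any IC50 would have to lie well above that range.

The known inhibitors show that both assays can register inhibition, while the vehicle and no-enzyme wells establish that the rates reflect enzymatic cleavage. At the top dose, famotidine exceeds the papain-like protease roughly 360-fold and the main protease roughly 1,300-fold, so there is ample compound to occupy either enzyme.

Since both readouts are optical, we might wonder whether famotidine's own fluorescence or quenching could hide an effect. It absorbs mainly below about 320 nm, away from both excitation wavelengths and both emission wavelengths. Moreover, we measure slopes, and a constant fluorescent background would only move the starting value. Quenching would lower the slope and look like inhibition, which we do not see. To conceal real inhibition, the compound would need to add a growing signal that matched the lost rate at every active dose, in two assays using different dyes. That is not a credible explanation for two flat curves.

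Our range also extends far beyond the plasma concentrations reached with ordinary dosing, which are roughly 1 μM or less. These experiments do not address effects on the host, such as histamine H2 receptor blockade, but they give us good reason to reject direct inhibition of either protease as a basis for repurposing famotidine.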